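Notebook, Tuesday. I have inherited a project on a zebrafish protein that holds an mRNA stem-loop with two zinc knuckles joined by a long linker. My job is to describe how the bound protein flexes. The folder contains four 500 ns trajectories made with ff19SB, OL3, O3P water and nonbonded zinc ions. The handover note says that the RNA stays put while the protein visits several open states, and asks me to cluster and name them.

What catches my eye is O3P around an ff19SB protein with metal sites and a long linker. That pairing can disorganize a bound protein on this timescale, starting in just such places and at the termini. Clustering would happily turn stages of damage into named states, and the quiet RNA cannot reassure me.

So I will first fit the protein backbone alone and histogram its RMSD. A narrow, shifted peak might be relaxation, but a wide spread around 7 Å would worry me. Fitting each knuckle separately should distinguish hinging from unfolding. Then I need zinc-ligand distances, per-residue fluctuations and a look at the open frames.

For production I want fixed-charge water and bonded zinc, since free zinc can leave even in OPC. I will run four 500 ns replicas each of ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. I must keep following interface and any RNA tertiary contacts if I extend them, because OPC can lose these late.

O3P has been little tested, so I cannot dismiss the open states yet. They get names only if they survive these checks.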